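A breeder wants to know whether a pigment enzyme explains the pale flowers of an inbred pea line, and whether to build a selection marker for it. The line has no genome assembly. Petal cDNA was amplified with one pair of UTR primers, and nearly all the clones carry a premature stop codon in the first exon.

**Do the clones justify the marker?**
They do not yet. Even inbred plants can express duplicated first exons. If the 5′ UTRs differ, the primer may favor a defective transcript over a plentiful intact one.

**What should have been done from the start?**
The cDNA needed separate reactions with two non-overlapping 5′ UTR forward primers and a common reverse primer, with clones counted separately.

**What if those counts disagree?**
Sequence the genomic locus, including upstream DNA, and assign each form to a copy or allele before designing a marker. Test the suspected defect by complementation.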